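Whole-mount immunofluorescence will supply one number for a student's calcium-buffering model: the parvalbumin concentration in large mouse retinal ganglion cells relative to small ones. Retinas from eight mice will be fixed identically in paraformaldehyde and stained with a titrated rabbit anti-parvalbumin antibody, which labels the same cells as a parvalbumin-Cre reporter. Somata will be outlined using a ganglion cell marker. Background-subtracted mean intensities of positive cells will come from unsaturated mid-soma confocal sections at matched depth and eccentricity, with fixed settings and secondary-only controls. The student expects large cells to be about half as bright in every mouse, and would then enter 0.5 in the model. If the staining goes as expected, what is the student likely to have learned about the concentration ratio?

What we're counting in each section is fluorescence from antibody bound to parvalbumin that survived fixation and remained recognisable. To turn half the brightness into half the concentration, we need the same signal per original molecule in both kinds of cell.

The optics look reasonable. Mean intensity in a mid-soma confocal section doesn't simply scale with cell volume, and matched depth, fixed settings and unsaturated pixels cover the main imaging distortions. Secondary-only controls address background, and agreement with the Cre reporter supports the antibody picking the right cells. That agreement says nothing, though, about proportionality within them.

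So could equal concentrations stain twofold differently? Parvalbumin is small and soluble, and how much is retained or masked by cross-linking depends on the surrounding cytoplasm. Antibody also has further to travel into a large fixed soma. And parvalbumin changes conformation when it binds calcium, which affects recognition by some antibodies. We don't know whether this one cares, but large and small ganglion cells are different cell types and could carry different calcium loads as they are dissected and fixed. Treating every retina identically doesn't equalise any of that between cell types, and such a bias could repeat in all eight mice.

Could a much bigger difference look like twofold? Yes, because a calcium buffer can be present at tens of micromolar or more, far above the applied antibody concentration. Limited antibody supply or access could leave proportionally more protein unlabelled in the richest cells. Titration finds a good working dilution, and an unsaturated detector records bound antibody faithfully, but neither shows that binding is linear in protein. Keeping only positive cells also drops any whose parvalbumin falls below detection.

These effects needn't all be present, but nothing here bounds them, and they can push either way. So the student would have learned that large positive cells are reproducibly about half as immunoreactive under this protocol. Lower concentration is a plausible explanation, but the ratio itself would remain unmeasured.

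I'd report 0.5 as a staining ratio and treat the concentration ratio as a free parameter, varied from well below 0.5 to at least 1. If the model's conclusion depends on it, it needs an antibody-independent measurement, such as targeted mass spectrometry of the two isolated populations normalised to cell volume.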